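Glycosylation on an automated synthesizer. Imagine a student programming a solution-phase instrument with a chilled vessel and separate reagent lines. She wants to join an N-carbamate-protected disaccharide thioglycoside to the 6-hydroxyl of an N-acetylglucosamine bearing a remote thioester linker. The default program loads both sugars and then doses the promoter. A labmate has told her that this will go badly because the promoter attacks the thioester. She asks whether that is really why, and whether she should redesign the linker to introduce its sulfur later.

The labmate's prediction is right, but the explanation is only a possibility. Bench experience is that this pair gives little product when NIS/TfOH or p-toluenesulfenyl chloride (p-TolSCl)/AgOTf is added to the mixed sugars. Attack on the thioester has not been demonstrated. The acetamide or a linker amide could be interfering instead, in which case a route that installs sulfur later might cost several steps and gain nothing.

The remedy does not depend on knowing the cause. Activating the donor alone with p-TolSCl/AgOTf and then adding the acceptor gives about 70%. An instrument that loads both sugars first is premixing them just as a chemist would, so the acceptor needs its own line and a later place in the program.

1. Charge the vessel with 0.2 mmol of donor, 2 mL of dry dichloromethane and 100 mg of freshly activated 4 Å sieves. Stir at room temperature for 30 minutes, and cool to −78 °C.
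2. Deliver 0.6 mmol of AgOTf in 0.5 mL of 1:1 ether/dichloromethane directly into the liquid, and stir for five minutes.
3. Inject 0.2 mmol of p-TolSCl, exactly one equivalent. Its yellow color should vanish within seconds.
4. Pause the program until a TLC sample shows that the donor is consumed, normally within ten minutes.
5. Feed 0.18 mmol of acceptor in 0.5 mL of dichloromethane slowly down the vessel wall.
6. Ramp to −20 °C over an hour. When no acceptor remains, add 100 µL of diisopropylethylamine and filter through Celite.

To learn which group is vulnerable, she can treat a few milligrams of acceptor alone with promoter under the planned conditions, quench, and examine it by TLC and mass spectrometry. To make the trisaccharide, she should keep her present linker and rewrite the program so that the acceptor enters after the donor is consumed.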